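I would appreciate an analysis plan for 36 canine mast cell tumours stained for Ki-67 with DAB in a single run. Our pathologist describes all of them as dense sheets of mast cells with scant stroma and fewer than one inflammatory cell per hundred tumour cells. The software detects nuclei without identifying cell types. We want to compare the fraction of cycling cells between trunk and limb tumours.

A hasty whole-slide score would include proliferating epidermis and hair follicles, so careful outlining matters most here. Within those outlines, ordinary percent positive will answer your question.

Automated scores can be inflated when plentiful granulocytes stain weakly and get counted as cycling tumour cells. That is when counting only dark nuclei per area is useful. Your pathologist found under 1% inflammatory cells and little stroma, so nearly every detected nucleus belongs to the tumour. Discarding pale positives would mainly discard real signal.

1. Draw around each tumour, avoiding epidermis, adnexa and large vessels.
2. Set one DAB threshold above background, using a negative control, and accept both light and dark nuclear labelling.
3. Check overlays for merged or missed nuclei, and count a few fields by hand from each body site.
4. Calculate 100 × positive nuclei / all nuclei for each tumour.
5. Compare trunk with limb, treating each dog as the independent unit, and give a confidence interval.

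Avoid applying manual hotspot cutoffs to these whole-section percentages.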